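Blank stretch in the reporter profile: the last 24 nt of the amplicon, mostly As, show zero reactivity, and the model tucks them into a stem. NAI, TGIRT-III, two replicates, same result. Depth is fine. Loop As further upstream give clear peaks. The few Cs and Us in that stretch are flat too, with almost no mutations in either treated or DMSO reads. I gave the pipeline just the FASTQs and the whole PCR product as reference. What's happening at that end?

That is almost certainly your reverse primer's binding site. Those 24 nt come from the oligo, so any record of modification there is lost. With the whole PCR product as reference and no primers marked, the pipeline scored them as zero reactivity, which the folding program rewards as pairing. It also explains the flat Cs and Us and the clean DMSO reads.

Line the reverse primer up against that end to confirm that it spans the blank, then reprocess the reads you have:

- Mask both primer sites. In ShapeMapper 2, put them in lowercase in the FASTA, leave the rest uppercase, and run with --amplicon.
- Check that those positions now read -999 (no data) in the .shape file. Use the newly normalized profile, since the false zeros may have affected scaling.
- Refold, including the transcript's real downstream sequence. If the stem survives, that side of it is still only a prediction.

To measure the stretch itself, move the RT and reverse PCR primers at least 30 to 50 nt downstream. Leftover treated RNA will do. If it lies at the RNA's very 3′ end, ligate an adapter and prime from that. There's no reason to change NAI or TGIRT-III.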